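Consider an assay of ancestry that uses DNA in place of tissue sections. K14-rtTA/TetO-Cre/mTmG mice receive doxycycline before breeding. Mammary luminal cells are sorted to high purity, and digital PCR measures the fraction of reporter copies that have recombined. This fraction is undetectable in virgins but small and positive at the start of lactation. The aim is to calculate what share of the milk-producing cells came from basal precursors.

Recombination is permanent, whatever triggered it. Let p be the fraction inheriting pulse-induced recombination. This driver can also leak in luminal cells during pregnancy, marking a fraction b of the remainder. The measured fraction is therefore F = p + (1 − p)b, giving p = (F − b)/(1 − b), or approximately F − b.

Virgins cannot supply b, and no established value exists. Measure it in never-induced mice matched for genotype, stage and parity, averaging across animals. Assume probable leak unless F clearly exceeds b. Even then, p may include luminal cells marked during dosing.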